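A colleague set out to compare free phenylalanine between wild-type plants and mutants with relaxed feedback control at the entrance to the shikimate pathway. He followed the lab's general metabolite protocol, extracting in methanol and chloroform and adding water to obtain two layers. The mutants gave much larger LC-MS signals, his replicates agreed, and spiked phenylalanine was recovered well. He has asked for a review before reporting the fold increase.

The water step stands out, because these mutants may hold a large pool of arogenate. Without buffer, around half of it becomes phenylalanine. Wild type has little to convert, so the fold increase is exaggerated. Spike recovery tests for losses and cannot expose this gain.

He should repeat the extraction, adding 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10 per 175 µL of supernatant. This is the change that matters most, as it holds conversion to about 5% or less. The freeze-dried upper layer should go into 80% methanol with 1 mM NaOH so that it stays alkaline.

He also needs zwitterionic HILIC to separate the compounds, because surviving arogenate forms phenylalanine ions in the spectrometer. He must choose the peak by a standard's retention time, since both give the same fragments.

Inflation can reach sixfold, although that estimate rests on limited evidence from Arabidopsis leaves. To check his own material, he should prepare a parallel aliquot with water and no NaOH, and look for higher phenylalanine together with lower arogenate.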